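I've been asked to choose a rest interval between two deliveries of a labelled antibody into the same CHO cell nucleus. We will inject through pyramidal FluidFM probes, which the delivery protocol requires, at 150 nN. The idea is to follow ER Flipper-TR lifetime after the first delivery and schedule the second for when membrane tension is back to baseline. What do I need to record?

Extrapolating a decay from the in-contact value could mislead me. In HeLa, lifetime goes up again when a pyramid is withdrawn after injection at this force. Whether CHO cells do likewise is open, as is how long the rise lasts, so I can't borrow a waiting time.

Above all, I need images on both sides of withdrawal. With dwell and retraction speed fixed, I'll record a baseline, a series in contact, a 40-second acquisition immediately afterwards and later frames. I'll use the long lifetime from two-exponential reconvolution, fixing the short one per image.

For each cell's ER, envelope and contact site, I'll compute first-after minus last-in-contact and set that against the in-contact scatter and slope. If the slope is positive, I'll include cells left indented for the same total time.

Without an upward step, I'll proceed with pyramids alone. With one, I won't fit it as relaxation, and I'll run a sharpened cylinder of similar stiffness alongside, bearing in mind its greater deformation and easier puncture. Either way, I'll base the interval on the later pyramid images.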